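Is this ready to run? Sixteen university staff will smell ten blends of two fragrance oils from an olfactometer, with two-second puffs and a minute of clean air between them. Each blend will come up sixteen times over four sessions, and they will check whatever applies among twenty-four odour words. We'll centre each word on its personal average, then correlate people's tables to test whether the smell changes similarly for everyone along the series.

The last step assumes that a given response option does the same job for every observer. Where people bring their own naming habits, it often doesn't. They may all respond at the same point, but on different options, and a calculation that pairs like-named options finds little moving together.

Along your series, one nose might pass from "floral" to "woody" and another from "sweet" to "earthy", both at the sixth blend. You would be tempted to write that the blends are perceived idiosyncratically. The evidence on the size of this bias is thin and comes from touch, so treat it as something to check for odours.

You can keep the sessions as they are, but amend the analysis. Correlating words risks a serious underestimate of agreement, and centring offers no protection, since it shifts columns up or down without bringing different ones together. Use distances between blends, measured within each person's vocabulary.

For each person, exclude trials with no smell and run principal components on the centred, unstandardised proportions. Keep enough for 95% of the variance and calculate the 45 unique Euclidean distances. Average the between-person correlations of those distances. Plot the matrices too, and if one sharp boundary dominates, repeat the distance correlation within each cluster of blends.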